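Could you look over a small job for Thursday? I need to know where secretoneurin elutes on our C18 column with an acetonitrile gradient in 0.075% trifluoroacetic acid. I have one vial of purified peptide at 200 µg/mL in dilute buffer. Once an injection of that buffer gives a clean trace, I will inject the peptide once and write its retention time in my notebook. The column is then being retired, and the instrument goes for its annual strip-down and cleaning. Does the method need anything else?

Your usual method will do. Equilibrate the column, run the buffer and confirm that its trace is clean. Inject the peptide under the same conditions and read the time at the apex of the main peak. Record the gradient, flow rate and temperature alongside it.

There is a concern with peptides like this in quantitative work. An acidic peptide of 33 residues, a description that fits secretoneurin, has been reported to carry over from concentrated C18 injections, particularly with little or no protamine present. Ending the gradient at 98% acetonitrile reportedly did not stop it. In a series of samples, some of one vial's peptide could therefore be counted in the next. That calls for blanks after concentrated injections and, if they show peptide, perhaps 75 µg/mL protamine in every standard and sample.

You, however, are reading the position of one peak after a clean, matching blank. You will not use its area, and no later sample can inherit anything from it. Leave out the protamine and make your single injection on Thursday as planned.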